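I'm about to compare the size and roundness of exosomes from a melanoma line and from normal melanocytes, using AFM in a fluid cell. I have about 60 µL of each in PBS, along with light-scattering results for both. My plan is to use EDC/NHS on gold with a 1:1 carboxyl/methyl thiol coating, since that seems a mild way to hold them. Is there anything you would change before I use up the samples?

I would change the surface. Your coating tends to catch fewer vesicles and squash them more than poly-L-lysine/glutaraldehyde on mica does. Tumor exosomes are thought to be softer, so it could exaggerate a shape difference. It can also cut volume-equivalent diameters by around half, perhaps through breakage or preferential binding, which no later arithmetic will undo.

1. Give freshly cleaved mica successive 30-minute incubations with 0.01% poly-L-lysine, 0.2% glutaraldehyde and 15 µL of sample, washing with PBS after each.
2. Image both samples that day under PBS, tapping with a roughly 0.1 N/m cantilever.
3. For about 100 vesicles per line, obtain height H and tip-corrected half-height width D. Their suspended size is approximately (D²H)^(1/3).
4. Graph H/D against that size, since round fragments can make an average look reassuring.
5. Check against your scattering results, which will lean large. If coverage is poor and big vesicles are absent, test another support.

That last check matters because this advice has only modest evidence behind it. Describe any roundness difference as applying to anchored vesicles.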